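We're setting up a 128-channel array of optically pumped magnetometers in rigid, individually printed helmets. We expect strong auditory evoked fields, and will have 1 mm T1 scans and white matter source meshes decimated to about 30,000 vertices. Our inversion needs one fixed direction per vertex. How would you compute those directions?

You're deriving a model input from simplified geometry, which makes undoing the simplification look like the natural move. But a repair smaller than your instrument's resolving power will go unseen. Restoring or patch-averaging white-surface normals changes them by around 10°. Conventional MEG gains nothing from this, probably because its threshold is around 15°. I suspect you would waste the effort too, although sensors nearer the scalp might resolve less than that.

I'd start with link vectors, the unit vectors from each white vertex to its pial counterpart. They sit around 25° from the normals and tend to improve fit in conventional systems. Keep identical vertices when decimating the two surfaces.

Then calibrate your array. Simulate patches at your SNR, invert with directions offset in 7° steps, and note where free energy has fallen by 3. Pursue finer normals only if they move further than that. On real data, adopt the link vectors if they beat decimated normals by more than 3.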